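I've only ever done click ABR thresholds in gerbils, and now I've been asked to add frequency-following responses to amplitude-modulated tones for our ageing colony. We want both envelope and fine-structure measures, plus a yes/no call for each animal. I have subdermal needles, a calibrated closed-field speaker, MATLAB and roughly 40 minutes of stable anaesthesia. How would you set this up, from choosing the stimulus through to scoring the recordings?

I'd start with a 700 Hz carrier, low enough for good phase locking, fully modulated at 110 Hz and presented at 75 dB SPL. Use 200 ms tones with 5 ms ramps, three per second, collecting 500 sweeps per polarity, interleaved. That takes under six minutes. A 4 kHz carrier probes more basal regions, but gives essentially envelope only.

Keep your ABR montage, filter at 30 to 3,000 Hz, sample at 10 kHz or more, and save every sweep. Hold body temperature at 37 to 38 °C. Run click thresholds first, then three levels, ideally including one at a fixed level above threshold, since older animals may simply hear less. Finish with the sound tube blocked, to check for electrical pickup.

In MATLAB, take the FFT from 20 to 120 ms or another window containing whole cycles of both frequencies. Add the polarities for the envelope at 110 Hz and subtract for fine structure at 700 Hz and the tone's sidebands, 590 and 810 Hz. Subtraction also retains cochlear microphonic, so pilot a forward masker, which reduces the neural part.

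For each measure, call a response present if Hotelling's T-squared on the sweeps' real and imaginary Fourier components gives p below 0.01 at a preselected level, flipping one polarity's sign for fine structure. For that call, accept any of the three frequencies at 0.01/3, provided the blocked-tube run is clean there. In people, occasionally only a sideband is detectable. That may not hold in gerbils, so note which frequencies pass. Report amplitude and noise floor too, and call noisy failures inconclusive. Try it on two young animals first.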